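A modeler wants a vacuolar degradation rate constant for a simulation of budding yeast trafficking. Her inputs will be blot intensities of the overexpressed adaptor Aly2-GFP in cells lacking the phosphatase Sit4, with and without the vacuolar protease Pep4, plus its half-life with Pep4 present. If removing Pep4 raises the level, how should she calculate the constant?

First image individual cells of both strains, with vacuoles stained, to see whether a vacuolar term is justified. At steady state, abundance equals s/(v + k), where s is synthesis and v and k are vacuolar and other decay constants. Removing only v gives a fold increase R = (v + k)/k, so v = (1 − 1/R) × ln 2/half-life.

However, raising s or lowering k also increases R. In these yeast, Aly2-GFP recovers strongly in the cytoplasm without vacuolar buildup, so R cannot identify v. Absent visible entry and Pep4-dependent breakdown, model total decay with no assigned compartment.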